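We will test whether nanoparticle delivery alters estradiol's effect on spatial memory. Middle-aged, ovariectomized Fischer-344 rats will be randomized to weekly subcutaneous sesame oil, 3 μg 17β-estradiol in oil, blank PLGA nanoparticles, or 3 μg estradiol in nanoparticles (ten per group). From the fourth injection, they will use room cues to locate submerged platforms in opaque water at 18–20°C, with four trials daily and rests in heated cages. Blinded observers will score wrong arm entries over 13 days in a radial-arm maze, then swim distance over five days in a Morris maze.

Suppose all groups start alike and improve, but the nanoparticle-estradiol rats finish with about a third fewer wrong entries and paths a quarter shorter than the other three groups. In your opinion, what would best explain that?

Consider what each rat experiences over the week. With oil, unesterified estradiol rises and largely clears within a couple of days, so many sessions take place with little hormone present. PLGA can release it more gradually, supporting the hippocampus across more days of learning.

The rat then enters cold water, and estradiol could alter how quickly it chills. To explain a third fewer errors, though, cooling would have to differ substantially between groups. Short swims separated by heated rests make that unlikely.

Better swimming or eyesight could also help, but you are scoring arm choices and distance, which depend much less on speed than escape time does. All groups start alike and improve, which argues against a gross sensory or motor deficit. A visual benefit confined to one formulation is a stretch, and a visible-platform session would check it cheaply.

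I think the best explanation is a real improvement in spatial learning and memory because encapsulation makes the weekly estradiol dose more effective, probably by prolonging exposure. The blank particles exclude a benefit from the polymer alone, and agreement between the two mazes strengthens the reading. You would need hormone time courses to confirm the mechanism, and the result would not itself show brain targeting.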